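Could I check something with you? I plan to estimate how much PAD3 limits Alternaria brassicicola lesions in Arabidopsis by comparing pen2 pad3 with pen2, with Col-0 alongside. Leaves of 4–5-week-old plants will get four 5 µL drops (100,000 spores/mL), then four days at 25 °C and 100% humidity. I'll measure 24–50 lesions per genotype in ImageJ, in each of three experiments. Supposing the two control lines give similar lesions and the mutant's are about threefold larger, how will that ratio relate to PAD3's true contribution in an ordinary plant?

My first thought is that the comparison measures PAD3's effect where PEN2 is already missing. If PEN2 products and camalexin cover for each other, pen2 could look normal while the double mutant exaggerates the effect. For a true twofold effect to appear threefold, PEN2 would have to provide a hidden 1.5-fold protection. But PEN2 acts mainly at entry, within hours, whereas camalexin builds over a day or two and restrains subsequent growth. With 500 spores per drop, even a few percent succeeding gives a dozen or so entry points, so entry is unlikely to be limiting. Since pad3 alone is well known to be strongly susceptible, and your controls match, I expect little inflation.

Next I wonder whether the measurement hits a floor. A 5 µL drop is roughly 2–3 mm across, and resistant plants usually confine necrosis to about that footprint. If the controls measure 3 mm and the mutant 9 mm, the margin has advanced perhaps 0.25 mm against 3 mm. That is a much larger difference in spread, though the lesion ratio remains a valid measure of damage.

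Could the mutant run out of leaf? On a blade roughly 10–15 mm wide, four 9 mm lesions could touch each other or the edge, trimming the ratio. If threefold refers to area, they would be only about 5 mm across and should fit. Your images will show this directly.

So I would take threefold as a reasonable estimate of PAD3's effect on lesion size in Col-0 under these conditions, with little distortion from the pen2 background. A pad3 single mutant would confirm that, and I expect it to resemble the double. State whether you measured diameter or area, and report it as a day-four lesion ratio, since the effect on outward spread is probably larger.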